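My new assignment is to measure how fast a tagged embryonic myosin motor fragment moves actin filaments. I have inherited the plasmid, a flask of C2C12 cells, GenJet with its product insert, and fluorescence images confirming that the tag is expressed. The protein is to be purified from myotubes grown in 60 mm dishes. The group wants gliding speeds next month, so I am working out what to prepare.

Speeds require purified motors, and my supply of motors depends on good fusion. The insert's suspension transfection would undermine differentiation and leave me little to purify. I will therefore transfect attached myoblasts.

I will seed 600,000 per dish and wait until they are about 95% confluent. Each dish needs 5 µg DNA and 20 µL GenJet, held in 500 µL serum-free DMEM for 15 minutes at room temperature. I will exchange the medium for another 500 µL serum-free DMEM, add the complexes dropwise, and allow 20 minutes at 37°C. Then I add 5 mL warm growth medium. After 3.5 hours, I rinse with PBS and begin daily feeds of differentiation medium with 2% horse serum and 1 µM insulin. I will harvest on day 7, since waiting risks detachment.

I should budget for only about a quarter of a microgram per dish. That estimate is thinly supported and yields vary widely, so I will purify a pilot batch. Around half the motors may be inactive, and removing them could take two rounds of pelleting with actin and ATP.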